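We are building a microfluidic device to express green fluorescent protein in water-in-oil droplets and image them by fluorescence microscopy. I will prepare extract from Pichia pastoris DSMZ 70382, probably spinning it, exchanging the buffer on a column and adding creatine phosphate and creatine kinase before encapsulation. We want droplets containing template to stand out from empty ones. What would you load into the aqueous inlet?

I would load clarified crude lysate powered by fructose-1,6-bisphosphate (FBP). Your column would steer you toward creatine phosphate, which performs better in gel-filtered extract. Left crude, however, this strain's lysate makes about twice as much of your reporter with FBP as with creatine phosphate. That figure describes ordinary bulk reactions, so check the brightness in droplets when setting your exposure.

After cold bead-beating, clear the debris at 1,500 g for five minutes and 8,000 g for ten. Omit the buffer exchange, and bring yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

Formulate your transcription and translation mix so that each droplet contains 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate and 60 mM HEPES. During any tuning, adjust FBP, magnesium, HEPES and the non-ATP nucleotides together, as they interact. Keep the mix cold until encapsulation, and use template-free droplets to set your threshold.

Added NAD reduces yield in crude lysate, while cyclic AMP and phosphate give no measurable lift. Leave all three out and develop the device around crude lysate with FBP.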